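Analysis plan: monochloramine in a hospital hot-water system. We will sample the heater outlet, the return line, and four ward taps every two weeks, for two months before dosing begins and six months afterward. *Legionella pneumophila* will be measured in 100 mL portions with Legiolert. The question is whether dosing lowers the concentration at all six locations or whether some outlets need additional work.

The primary outcome will be the most probable number (MPN) after species confirmation. Other bacteria can turn wells brown or turbid, and one established in a tap could saturate its trays at every visit, imitating treatment failure while the return line gives true positives. Blanks and positive controls would miss this.

Before any tray is discarded, we will therefore test ten of its positive wells (all, if fewer) by species-specific PCR, selecting randomly across both sizes and working at BSL-2. If all n confirm, we will report the MPN and n. The one-sided 95% lower bound on the true-positive fraction is then 0.05^(1/n), or 74% for ten.

Any failure will trigger testing of the remaining positives and recalculation from confirmed large and small wells. Failing that, the tray will be recorded as unquantifiable. Because MPN is nonlinear, we will not scale it by the confirmed fraction.

PCR-negative wells will be streaked on BCYE agar, their colonies retested, and recurring interferents identified by 16S sequencing. One-liter samples will leave surplus to concentrate for plating and qPCR cross-checks. Only confirmed results will enter the before-and-after comparison.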